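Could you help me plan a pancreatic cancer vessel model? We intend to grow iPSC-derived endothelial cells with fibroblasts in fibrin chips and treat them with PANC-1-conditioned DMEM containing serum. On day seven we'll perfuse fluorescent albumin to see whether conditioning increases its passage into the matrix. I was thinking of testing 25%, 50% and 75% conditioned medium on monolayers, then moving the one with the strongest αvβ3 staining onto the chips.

Choose the fraction in the chips themselves, because albumin must get into a vessel before you can measure it leaving. With HCT116 medium and umbilical vein endothelium, plate αvβ3 climbs with dose, yet networks given 50% or more become severely distorted and hard to perfuse reliably. The evidence for that is descriptive, and the threshold for your cells has yet to be worked out. One-third keeps those networks open while widening them by about half, so make it your first candidate.

Seed a few chips for each of four feeds: no conditioned medium, one-third, one-half, and one-half DMEM with serum that has never met tumour cells. Begin these at 48 hours, keeping final supplement concentrations equal across groups. At day seven, measure vessel width and see which networks carry dextran across the gel.

Provided the untreated chips perfuse, failure at one-third calls for a smaller fraction, while failure in the DMEM control calls for trying endothelial medium for the conditioning. Take forward the dose that gives altered vessels with dependable flow, regardless of its staining rank.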